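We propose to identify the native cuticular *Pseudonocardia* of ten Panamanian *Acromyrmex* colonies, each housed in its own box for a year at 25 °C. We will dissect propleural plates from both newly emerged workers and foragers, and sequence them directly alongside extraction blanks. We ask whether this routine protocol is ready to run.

Abundance changes with worker age, but sampling both age groups covers that. I paused instead over the use of kept animals to describe wild ones, because a sequence shows that a bacterium is present without showing that it belongs. For this to mislead, newcomers must have taken hold in place of the natural condition, or another compartment must enter the sample. Some fungus-farming ants do gain cuticular *Pseudonocardia* in captivity, and whole-ant extracts can add gut strains.

These colonies, however, are *Acromyrmex*, which carries the bacterium on its cuticle in the field and retains native strains for years. One year falls within that span, the plates exclude the gut, and no inference is made about other genera. I recommend running the protocol as written and reporting the colonies' established strains as native.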